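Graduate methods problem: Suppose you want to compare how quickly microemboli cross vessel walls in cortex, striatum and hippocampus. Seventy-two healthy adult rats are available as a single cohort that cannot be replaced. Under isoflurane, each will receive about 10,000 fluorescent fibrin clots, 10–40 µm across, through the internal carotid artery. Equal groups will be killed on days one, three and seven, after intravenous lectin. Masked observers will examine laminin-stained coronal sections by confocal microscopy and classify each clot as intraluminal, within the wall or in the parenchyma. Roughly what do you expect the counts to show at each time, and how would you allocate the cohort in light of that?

The tempting prediction is that clots will be mostly intraluminal on day one, often within the wall on day three and largely parenchymal by day seven. That describes durable particles. Fibrin is a substrate for plasmin, and a healthy rat has intact endothelial fibrinolysis acting on clots with a very high surface-to-volume ratio. Many should dissolve or wash out within hours, whereas crossing the wall takes days.

Classification is a lesser concern, since lectin marks perfused lumen, laminin marks the basement membrane and observers are masked. Brief isoflurane exposure is common to all groups. Neither matters much if there is little left to classify.

The starting number sounds ample, but it shrinks quickly. Suppose, as a guess, that 1–10% lodge and persist for several days. That leaves 100–1,000 per brain. If the hippocampus receives about 5% and a tenth of it is imaged, the yield there is roughly zero to five clots per rat, to be divided among three categories. Cortex would fare better. Persistence depends heavily on clot preparation, so the true yield could fall outside this range.

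The expected result is therefore a much depleted, mainly intraluminal population on day one, fewer clots with some in the wall on day three, and sparse survivors on day seven, some of them parenchymal. The parenchymal fraction could rise simply because intraluminal clots disappear, so regional differences in lysis could pass for differences in crossing speed.

Committing 24 rats to each day carries a serious risk of exhausting the cohort on uninterpretable counts. Twelve should go first, three each at one hour and on days one, three and seven, with absolute counts per tissue volume and the one-hour group defining the lodged load. If late counts suffice in all three regions, the remaining 60 can be split equally among those four times. If they do not, those rats should receive non-degradable microspheres of similar size, with the conclusions limited to the crossing of persistent emboli.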